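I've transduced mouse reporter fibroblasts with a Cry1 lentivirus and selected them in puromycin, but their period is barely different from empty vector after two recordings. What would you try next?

I'd blot for CRY1 before recording again, because puromycin resistance doesn't guarantee useful expression. These are the possibilities, in the order I'd tackle them.

1. There may be too little extra protein. Compare with empty vector at two times 12 hours apart, using a CRY1 antibody to judge the excess over endogenous. If it's small, retransduce at MOIs of about 1, 3 and 10 and record at early passage. Swap CMV for EF1α if expression fades.

2. Your rhythm may come mainly from low expressers, since abundant CRY1 represses E-box transcription and can damp the clock. Reduced amplitude and uneven immunostaining would suggest this. Compare several clones or sorted expression bins, or titrate a doxycycline-inducible version.

3. The protein may be defective. If it's the wrong size or excluded from nuclei, sequence the insert and test repression of a CLOCK/BMAL1-driven reporter. Move or remove any interfering tag.

4. Constant expression may have little effect on period, as CRY1's timing matters too. If the protein checks out, use the Cry1 promoter with its intronic enhancer, ideally in Cry1-null cells, where rescuing the short period gives a clearer readout.

For the next recording, run four to six dishes per group for six days after dexamethasone synchronisation, omitting day one from the fit. Include KL001 at around 1 to 3 µM to confirm you can detect lengthening.

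If none of this explains it and your reporter is PER2::LUC, try the same virus in cells with a transcriptional reporter such as Bmal1-luc. The fusion modifies a CRY1 partner and may blunt the period response in SCN slices, though that may not hold in fibroblasts.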